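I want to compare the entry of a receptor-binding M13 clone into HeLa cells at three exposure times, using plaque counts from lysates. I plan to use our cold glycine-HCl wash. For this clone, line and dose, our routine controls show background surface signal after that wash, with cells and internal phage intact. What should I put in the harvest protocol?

I should keep the acid wash. It misleads when it leaves attached phage to be counted as internal, as happens with PK1A2 on kSK-N-SH cells, where it also alters morphology. That pairing calls for the full soluble polysialic acid competition protocol. My controls cover the very phage, cells and dose I'm using, and they establish what matters: the surface is cleared without harming the cells or the phage inside. I'll acid-wash every time point identically, rinse, lyse gently and count plaques as usual.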